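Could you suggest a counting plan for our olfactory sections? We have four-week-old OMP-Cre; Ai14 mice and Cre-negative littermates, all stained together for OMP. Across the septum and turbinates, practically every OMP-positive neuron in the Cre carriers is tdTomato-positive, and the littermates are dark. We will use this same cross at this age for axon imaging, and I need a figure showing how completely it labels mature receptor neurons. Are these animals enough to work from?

Extra crosses become necessary when unlabelled cells are used to exclude a lineage. CAG-CAT-EGFP can leave receptor neurons blank amid labelled neighbours with either P0-Cre or Wnt1-Cre, while P0-Cre with ROSA26-lacZ picks out some. There you would vary the reporter too, and establish both recombination at the driver's stage and expression at the study age.

In your mice, practically every neuron of interest is already red. Ai14 has evidently recombined when your Cre acts and is expressed at four weeks, so go ahead with the animals you have.

1. Choose evenly spaced sections along the nasal cavity, covering septum and turbinates.
2. Fix the tdTomato threshold using the Cre-negative littermates, with identical imaging settings.
3. Identify cell bodies in the OMP channel first, then score their tdTomato signal.
4. Divide double-positive cells by all OMP-positive cells, and plot one value per mouse beside a representative image.

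Reports of reporter performance vary between laboratories, so it is worth checking locally, and this count does that for your cross. You need no further breeding.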